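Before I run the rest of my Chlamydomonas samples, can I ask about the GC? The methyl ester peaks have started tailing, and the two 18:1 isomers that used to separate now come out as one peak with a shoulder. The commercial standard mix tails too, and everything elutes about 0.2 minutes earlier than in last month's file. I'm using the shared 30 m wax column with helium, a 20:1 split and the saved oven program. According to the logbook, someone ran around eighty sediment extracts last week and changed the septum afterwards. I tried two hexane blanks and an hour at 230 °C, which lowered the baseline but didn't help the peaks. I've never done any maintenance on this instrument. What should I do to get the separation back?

The sediment extracts have most likely left residue in the inlet liner and the front of the column. The tailing standard points to the instrument, and baking won't remove involatile dirt. A new liner and a column trim usually fix this. Ask whoever looks after the GC to take you through it, allowing about half a day.

First, ask whether the column was trimmed or reinstalled, and check the flow and configured column dimensions against last month's file. Earlier peaks could reflect a shorter column, higher flow or lost stationary phase, and a badly seated column also causes tailing. Then work through these steps:

- Cool the oven, inlet and detector, then turn off the inlet pressure and detector gases. If the detector is a mass spectrometer, follow its venting procedure.
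- Wearing gloves, fit a new deactivated split liner with glass wool, an O-ring and a septum. Replace the inlet base seal too, if there is one and it looks dirty.
- Slide a nut and new ferrule onto the inlet end of the column, then cut off about 50 cm with a ceramic wafer. Check that the cut is square and reinstall at the depth in the manual.
- Restore the helium, check the fittings with an electronic leak detector, and purge for 15 to 20 minutes before heating, because oxygen ruins hot wax columns.
- Condition for 30 to 60 minutes at 230 °C, provided that is within the column's isothermal limit, then run a blank and your standard.

Update the column length and retention windows after trimming. Before committing your samples, rerun an old extract to confirm that the 18:1 pair separates as before.

If tailing persists, recheck the installation and trim another 50 cm to 1 m. If that fails, especially with high bleed, the phase is probably damaged and the column needs replacing. Meanwhile, your methyl esters will keep under nitrogen in the dark at −20 °C.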